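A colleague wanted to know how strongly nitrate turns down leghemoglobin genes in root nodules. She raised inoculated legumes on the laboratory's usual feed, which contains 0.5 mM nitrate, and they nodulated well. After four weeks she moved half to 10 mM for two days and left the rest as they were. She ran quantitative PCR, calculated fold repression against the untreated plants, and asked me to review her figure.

Her untreated plants were already receiving nitrate. A dose that allows good nodulation can still repress leghemoglobin, so her figure may understate the response. In Lotus japonicus, expect two days at 0.5 mM to remove roughly one-third to two-thirds of these transcripts. The effect of continuous feeding is less certain and needs its own group.

She should regrow the plants without nitrogen from inoculation and keep the controls that way. For the last two days, separate groups should receive 0.5 and 10 mM nitrate, with each compared against the nitrate-free plants.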